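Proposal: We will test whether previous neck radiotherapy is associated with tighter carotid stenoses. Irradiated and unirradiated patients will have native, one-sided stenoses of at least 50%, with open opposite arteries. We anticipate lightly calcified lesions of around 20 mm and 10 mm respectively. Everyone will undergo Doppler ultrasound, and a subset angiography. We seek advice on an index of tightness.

Review: Extra flow from a blocked opposite carotid would be the usual concern, but those arteries are open. My concern is that the groups differ in geometry beyond the dimension under study. If an index responds to both, the incidental difference masquerades as the finding. In learning experiments, people who cling to a formerly rewarded option score as explorers, because habit and exploration produce the same choice.

Here velocity could confuse length with tightness, and make radiotherapy appear to leave smaller lumens. With both groups at 5 mm², peak velocities might be about 3.3 and 2.6 m/s.

That direction is empirical and runs against resistance arguments: beyond about 7 mm, longer lesions can have faster jets at equal area. The reason is unknown, and not every centre agrees. Please record the full length of every narrowing, in diastole. In the angiography subset, measure area by densitometry and fit velocity against length divided by area. Adopt the resulting area estimates only if, in held-out patients, they outperform velocity alone and their errors are unrelated to length.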